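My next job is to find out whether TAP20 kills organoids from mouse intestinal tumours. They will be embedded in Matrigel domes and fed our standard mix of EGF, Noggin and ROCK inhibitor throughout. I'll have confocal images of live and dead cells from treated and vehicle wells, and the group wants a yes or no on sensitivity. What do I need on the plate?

Our ROCK inhibitor is Y-27632, so I need wells without it. In floating human colon cancer spheres, it abolishes the core death that TAP20 causes, and our standard mix alone might therefore give me a false no. Core killing isn't established in embedded organoids, and results differ between labs, so I must check ours directly.

I'll grow organoids with and without the supplement, leave nutrients alone, and split each set between drug and vehicle. Each treated arm gets compared with its own vehicle, especially at the centres. I'll also compare the vehicles for viability, growth and compaction, because stalling after withdrawal can hide a response too.

If nothing dies, I'll check p53 status and blockade of starvation-induced ATF4 in monolayers, with unsupplemented HCT116 spheroids as my responsive control. Working controls would let me report no killing at that dose and time.

Similar killing in both media means we keep our mix. Killing only without Y-27632 means I report both and don't claim resistance. If supplemented organoids survive the drug and the others fail on vehicle, my answer will be "undetermined".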